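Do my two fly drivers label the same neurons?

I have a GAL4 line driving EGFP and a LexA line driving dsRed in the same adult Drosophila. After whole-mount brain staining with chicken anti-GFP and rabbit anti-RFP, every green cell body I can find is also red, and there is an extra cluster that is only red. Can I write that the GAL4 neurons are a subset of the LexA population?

You need one more check first. Certain rabbit anti-RFPs pick up EGFP too, which would create exactly that apparent subset even if the drivers shared no neurons. Your extra cluster shows only that dsRed does not appear green.

Take flies carrying just GAL4 and the EGFP reporter, apply the entire staining cocktail, and image at identical settings. If even the brightest green neurons stay red-negative, your interpretation holds. If they turn red only when anti-RFP is included, change that antibody, repeat the control, and score your experimental genotype again.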